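When does a perturbation stop testing a system and start breaking it? A fragment that pulls the scaffold protein AKAP9 off the Golgi serves well in brief experiments on rat sensory neurons. Over days it lowers survival, possibly by accumulating there, and dying neurons swell the count that fail to regrow axons.

Intensity matters as well as time. Dim light can partly silence light-sensitised inhibitory neurons in mouse cortex, whereas strong suppression can derange activity irreversibly, perhaps masking their contribution to hearing. Each tool has a limited range in which the preparation stays sound.

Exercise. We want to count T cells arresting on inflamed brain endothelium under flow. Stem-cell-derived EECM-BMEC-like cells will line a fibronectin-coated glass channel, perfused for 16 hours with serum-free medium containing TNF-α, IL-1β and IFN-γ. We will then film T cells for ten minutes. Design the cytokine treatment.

Solution. A prolonged stimulus will act on the assay's living foundation, so overshooting could substitute damage for the intended response. Cytokine concentration corresponds to light intensity, and endothelium to the neurons. T cells caught on exposed coating could be mistaken for cells recognising activated endothelium.

On static serum-free chips, these cells tolerate far less than customary ng/ml doses, for unknown reasons. Overnight, about 10 pg/ml each activates, 25 disrupts most barriers, and 50 to 100 causes cell loss. Flow may shift those limits, so perfuse separate channels with 0, 1, 10, 25, 50 and 100 pg/ml for 16 hours. Inspect their full length live, and take the lowest dose that clearly raises ICAM-1 with coverage and nuclear counts preserved.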